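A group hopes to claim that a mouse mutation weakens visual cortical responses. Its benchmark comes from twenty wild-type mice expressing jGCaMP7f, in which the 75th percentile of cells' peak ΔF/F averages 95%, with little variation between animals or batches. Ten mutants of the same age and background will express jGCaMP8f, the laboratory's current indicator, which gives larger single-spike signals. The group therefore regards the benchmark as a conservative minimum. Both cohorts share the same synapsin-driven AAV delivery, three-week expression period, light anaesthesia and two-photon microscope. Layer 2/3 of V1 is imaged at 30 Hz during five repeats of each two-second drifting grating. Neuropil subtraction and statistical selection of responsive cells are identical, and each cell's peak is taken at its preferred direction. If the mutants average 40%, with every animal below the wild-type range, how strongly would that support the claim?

With every mutant below the wild-type range, and so little variation between animals or batches, I am not worried about sampling noise. Age, background, expression time, anaesthesia and microscope are matched, and identical neuropil subtraction removes another easy way to shift ΔF/F. The difference would be real. However, every mutant has one indicator and every wild type has another, so the claim rests on whether jGCaMP8f must give at least as large a signal in this measurement.

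The reason offered concerns single spikes, whereas a strongly responding cell fires many spikes during two seconds of its preferred grating. Its peak fluorescence depends on the size of each spike's signal and on how much remains when the next arrives. The newer jGCaMP8f decays several times faster than jGCaMP7f, so successive signals accumulate much less. For sustained firing, the level reached scales roughly with the single-spike amplitude multiplied by the decay time, until the indicator begins to saturate. A sensor with twice the amplitude and a quarter of the decay time would thus reach about half the level. Those numbers are only illustrative, but they show that a fall from 95% to 40% is within reach with no change in firing.

The analysis does nothing to protect me from this. The 75th percentile emphasises vigorous responders, where accumulation matters most. Sampling at 30 Hz and averaging repeats can further blunt brief peaks that occur at different moments on each trial. Even identical selection criteria may admit different cells, because better detection of sparse spikes brings in weak responders and lowers the percentile. All of this would affect every mutant alike, producing just the clean separation described.

I would therefore regard the result as very weak support. The mutation may have an effect, but I am confident that the benchmark cannot be treated as a minimum. I would image wild-type littermates with jGCaMP8f, interleaved with the mutants, and make the claim only if the mutants fall below animals carrying the same indicator.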